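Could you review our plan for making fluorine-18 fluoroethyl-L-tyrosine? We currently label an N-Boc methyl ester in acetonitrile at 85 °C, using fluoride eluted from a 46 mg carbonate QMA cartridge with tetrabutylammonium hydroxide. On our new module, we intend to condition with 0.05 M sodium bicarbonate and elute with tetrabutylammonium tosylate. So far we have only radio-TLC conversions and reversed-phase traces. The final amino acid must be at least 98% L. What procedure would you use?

Switch to the N-trityl tert-butyl ester precursor before changing anything on the module. Base removes the alpha proton of a Boc methyl ester during heating, so expect nearly racemic product with either eluent. Tosylate is neutral, but it displaces basic anions from the resin. A Boc tert-butyl ester would do much better, though it would probably still miss your specification. Trityl with tert-butyl can preserve configuration even with hydroxide, probably because the proton is shielded and less acidic.

If you still want tosylate elution, proceed as follows.

1. Rinse the cartridge with 2 mL of water only. Bicarbonate conditioning makes the eluate more basic.
2. Screen any other conditioning on spare cartridges without activity. Pass through 4 mg of tetrabutylammonium tosylate in 0.5 mL of water, and compare pH before and after. If you convert the resin to a nonbasic counterion, check labeling yield too.
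3. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the tosylate salt in 0.5 mL of methanol.
4. Evaporate for 5 minutes at 60 °C under reduced pressure and argon.
5. Add precursor in 0.5 mL of anhydrous acetonitrile, and start with 5 minutes at 85 °C.
6. Confirm that chiral HPLC resolves a racemic standard. For both precursor and product, calculate ee = 100 × (S − R)/(S + R) from peak areas. Your specification corresponds to 96% ee.
7. If the ester enantiomers coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Hydrolyze a standard of known ee alongside.

Do not skip the chiral analysis. The protecting group ranking is only a guide, aqueous pH merely suggests basicity in acetonitrile, and the effect of conditioning on ee has not been established. If you see a large loss, revisit protection before adjusting elution.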